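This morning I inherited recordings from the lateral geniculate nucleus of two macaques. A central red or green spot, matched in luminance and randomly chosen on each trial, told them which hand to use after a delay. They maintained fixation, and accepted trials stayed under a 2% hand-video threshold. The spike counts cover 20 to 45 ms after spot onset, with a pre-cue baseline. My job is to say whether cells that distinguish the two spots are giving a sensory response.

Could anything besides the spot separate these counts? In delayed reaching tasks, an animal can twitch the instructed hand while staying under the video threshold, and the command or feedback can resemble a cue response. When the analysis window allows time for that, I would decode the instruction from each animal's residual motion before interpreting the tuning.

Here the counts end at 45 ms. Visual signals are only just reaching cortex by then, so the monkey cannot yet have translated a color into a hand command, much less received feedback from moving. Because colors are randomized, movement before onset cannot systematically anticipate the instruction either. Instruction-specific movement has no route into this window, and I can use the ordinary analysis.

For each cell, I will subtract the baseline rate, compare red and green trials with a permutation test, and control the false discovery rate across cells. I will report effect sizes for each monkey and describe reliable differences as early sensory responses to the spots.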